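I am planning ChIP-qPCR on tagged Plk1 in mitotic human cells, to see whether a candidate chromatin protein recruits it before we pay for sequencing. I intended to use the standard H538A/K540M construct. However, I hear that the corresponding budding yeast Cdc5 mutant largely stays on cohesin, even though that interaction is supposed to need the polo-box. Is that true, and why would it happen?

Yes. In yeast arrested in G2/M, Cdc5-H641A/K643M holds on to some 50–70% of its cohesin-site signal. Recruitment nevertheless relies almost entirely on the polo-box binding phosphorylatable residues in Scc1. Both W517F/V518A/L530A and W517F/H641A/K643M remove nearly all of it, and five serine-to-alanine changes in Scc1 displace the normal kinase.

The most likely reason is that losing the two phosphate-contacting residues leaves the rest of the cleft, Trp517 included, able to hold the peptide. A less favoured possibility is that the triple mutants do more damage by making the protein unstable or badly folded.

With human Plk1 and a different partner, incomplete displacement is something to anticipate and test:

1. Build W414F/V415A/L427A, the equivalent of the first yeast triple mutant, with the same tag and promoter as your other constructs.
2. Keep endogenous Plk1 available while growing the cells, and deplete it for the assay in a way that spares your constructs. The yeast version of this allele cannot sustain proliferation.
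3. Compare soluble mutant and wild-type protein on a Western blot. Matching bands exclude a shortage of protein but do not certify its folding.
4. Run ChIP-qPCR at a few target sites in three independent, equally arrested cultures. Include both mutants, wild type and untagged cells.
5. Test the candidate partner with Plk1 left intact. Change its serines and threonines to alanine in groups, and look beyond Cdk consensus sites, since mutating those in yeast Scc1 leaves recruitment untouched.
6. Verify that each partner mutant still occupies chromatin, or loss of the kinase tells you little about docking.

If H538A/K540M reaches background at normal abundance, it is sufficient for sequencing. If it leaves signal that the triple mutant removes, treat it as a partial allele and sequence the triple mutant, with the partner mutant as confirmation.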